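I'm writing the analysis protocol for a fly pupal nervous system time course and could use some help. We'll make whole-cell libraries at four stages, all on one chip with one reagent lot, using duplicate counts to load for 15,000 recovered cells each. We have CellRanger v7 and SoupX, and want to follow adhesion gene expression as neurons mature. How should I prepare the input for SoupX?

People usually worry first about run-to-run effects in a time course, but your single chip and reagent lot largely cover those.

The more delicate matter is that you will define a set of real objects and then ask how much of their content is background. Draw the boundary too generously and you include objects with no content of their own, so the answer can come out too high for all the others.

Your boundary is the cell call. Empty droplets inside it show misplaced markers at full ambient strength, which probably explains their effect on SoupX. If that happens at just one stage, excessive subtraction could look like a temporary shutdown of adhesion genes.

Write the protocol on the basis that CellRanger v7 can call many more cells than you expect, and that the surplus low-UMI barcodes can inflate the estimate severalfold. Run `cellranger count`, compare each library's calls with 15,000, and plot its log UMIs. Where an excess accompanies a separate low peak, rerun with `--force-cells=18000`. Some of that peak should remain, showing that the cap reaches past the good cells, and otherwise you should increase it. Choose a trough threshold afresh for each library, and remove barcodes below it unless provisional clustering reveals markers of their own. Recluster, then give SoupX those counts, those clusters and every raw droplet. Check that `autoEstCont` agrees across nearby caps before running `adjustCounts`.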